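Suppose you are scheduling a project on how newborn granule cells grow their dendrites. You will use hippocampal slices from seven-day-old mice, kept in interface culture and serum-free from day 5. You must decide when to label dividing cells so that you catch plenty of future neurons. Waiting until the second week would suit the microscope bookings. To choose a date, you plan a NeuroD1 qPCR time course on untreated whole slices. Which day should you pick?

That time course would tell you that any day will do, and you would end up with very few cells to image. NeuroD1 mRNA holds about steady here, although only around a tenth of granule cell production survives the first week. So base your schedule on doublecortin mRNA, normalized to ribosomal protein S12. Compare days 3, 7 and 15 with slices harvested straight after cutting. Expect it to halve by day 3, and remember that it shows direction while understating the loss. Estimate your actual yield by counting newborn cells, and book your labeling for the first days.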